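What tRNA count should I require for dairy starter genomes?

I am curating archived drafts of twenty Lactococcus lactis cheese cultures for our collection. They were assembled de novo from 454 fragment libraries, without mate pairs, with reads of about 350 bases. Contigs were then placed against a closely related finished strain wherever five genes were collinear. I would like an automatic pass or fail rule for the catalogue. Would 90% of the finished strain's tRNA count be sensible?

Start by subtracting from the reference total every tRNA gene in an rRNA operon or a repetitive tandem array about 350 bases or longer, keeping no representative copies. The remainder is your approximate target, although a few subtracted genes will survive.

Your reads cannot bridge those repeats, so contigs break there and entire loci tend to go missing. Your five-gene placement rule can then discard the leftover fragments. A 90% cutoff could reject sound drafts, and even allowing one copy of each repeated gene would probably demand too much.

Use the same predictor on the reference and drafts, and refine your list against the actual contig breaks. Then process several trusted drafts identically and centre the window on their median, stating whether unplaced contigs count. This calibration matters because the loss of roughly half expected in E. coli K-12 may not carry over to Lactococcus.

Align outliers before failing them, looking especially for isolated tRNAs missing from unique sequence. Judge depth by contig number, since extra coverage will not bring the arrays back.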